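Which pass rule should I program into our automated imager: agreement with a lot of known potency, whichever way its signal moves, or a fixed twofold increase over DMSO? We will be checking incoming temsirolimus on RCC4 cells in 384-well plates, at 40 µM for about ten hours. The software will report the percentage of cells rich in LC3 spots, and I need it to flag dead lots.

**Best answer:** Take agreement with the known lot. Around that dose and time, active temsirolimus reduces LC3 puncta in RCC4 cells, probably by speeding autophagosome clearance. Automating the count won't change that, so the twofold rule could flag perfectly good drug.

Run the known lot against DMSO at least three times with your exact settings, and derive the direction and pass range from those runs. Blot parallel wells too, without chloroquine. Pass lots that land in range and abolish phospho-S6 while leaving total S6 unchanged.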